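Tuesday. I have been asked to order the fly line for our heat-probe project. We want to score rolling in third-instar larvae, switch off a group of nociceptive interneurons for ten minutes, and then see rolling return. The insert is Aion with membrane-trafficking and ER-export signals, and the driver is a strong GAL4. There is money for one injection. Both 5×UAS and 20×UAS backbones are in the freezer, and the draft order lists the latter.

I will change the order to 5×UAS pUAST-attB at attP2. The trafficking signals already put more channel on the surface, so I need less expression. With 20×UAS, rolling could be impaired before I apply any light, spoiling my comparison even if inhibition works. I will first compare dark-reared, retinal-fed larvae with parental and no-retinal controls. If rolling is abnormal, I will exclude light leaks and lower expression. Evidence beyond one circuit is lacking, so 5×UAS is my starting point. I will go stronger only if baseline rolling is normal and silencing inadequate.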